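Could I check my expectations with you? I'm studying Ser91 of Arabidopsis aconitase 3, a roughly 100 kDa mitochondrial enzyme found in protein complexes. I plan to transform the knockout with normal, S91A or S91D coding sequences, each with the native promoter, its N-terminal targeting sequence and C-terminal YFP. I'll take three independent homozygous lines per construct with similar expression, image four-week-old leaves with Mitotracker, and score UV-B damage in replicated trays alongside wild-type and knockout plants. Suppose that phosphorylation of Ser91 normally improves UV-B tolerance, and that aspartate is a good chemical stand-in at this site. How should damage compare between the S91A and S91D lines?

Your damage score reflects the whole leaf's tolerance, so anything that changes the supply of working aconitase could resemble a phosphorylation effect. Ser91 lies fairly near the targeting sequence, and an added negative charge might affect import. However, one substitution is unlikely to disable a long presequence, and your Mitotracker comparison would reveal substantial mistargeting.

YFP could also hinder activity or complex assembly. All three constructs carry it, though, so it would need to largely disable the protein, or affect one variant selectively, to erase the contrast. Rescue of the knockout by the normal fusion checks the first possibility. If phosphorylation were irrelevant and the substitutions harmless, all three constructs would rescue equally. If alanine simply crippled the enzyme, S91A would resemble the knockout, and an aconitase activity assay would help interpret that outcome.

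Given your assumptions, S91D lines should show less UV-B damage than S91A lines, consistently across independent transformants. The normal construct should resemble wild type and fall between them or close to S91D, since UV-B can phosphorylate its serine. S91D need not outperform wild type, and S91A need not be as sensitive as the knockout.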